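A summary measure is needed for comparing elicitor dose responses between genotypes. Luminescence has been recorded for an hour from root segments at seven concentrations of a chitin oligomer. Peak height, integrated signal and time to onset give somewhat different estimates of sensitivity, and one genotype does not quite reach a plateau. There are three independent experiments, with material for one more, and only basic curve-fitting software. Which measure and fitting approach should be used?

Use background-subtracted integrated signal as the main measure, and compare genotypes by log EC50. The integral is less noisy than peak height, provided you use one window that covers the burst in every genotype. Peak height is a useful cross-check, and is better if bursts outlast the recording. Onset mainly describes kinetics and becomes unreliable for weak responses, so some disagreement is expected.

Average the replicate wells and fit a logistic curve against log concentration for each genotype in each experiment. Fix the bottom at zero after subtracting the mock, and use a common slope if the data allow. Excel Solver is sufficient. Compare the log EC50s by paired t-test, or ANOVA with experiment as a block, and report the fold shift with its confidence interval. Report the maxima separately, since a smaller response need not mean lower sensitivity.

Spend the last experiment on all genotypes together, extending the range about tenfold upwards if solubility permits, and dropping an uninformative dose if necessary. Without a plateau, the EC50 is poorly constrained, and forcing the top to match wild type could bias it.

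If that genotype still doesn't level off, give its EC50 as a lower bound and compare the concentrations needed to reach a fixed response that all genotypes achieve, noting that this reflects both sensitivity and response size.

Report the EC50s as apparent values, since root chitinases can cut long oligomers into weaker elicitors within minutes. If the genotypes might differ in degradation, and material allows, add a parallel series with the chitinase inhibitor acetazolamide (1 mM, 30 minutes beforehand and throughout), with matched solvent, pH and its own blanks.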